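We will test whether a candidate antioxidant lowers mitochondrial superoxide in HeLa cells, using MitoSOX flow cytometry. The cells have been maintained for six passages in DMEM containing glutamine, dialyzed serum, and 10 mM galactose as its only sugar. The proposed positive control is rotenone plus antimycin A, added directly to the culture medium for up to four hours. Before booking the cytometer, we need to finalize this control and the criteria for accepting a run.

The inhibitors will be added directly to the culture medium, as proposed. This control can be weak when glycolytic cancer cells are treated for hours with glucose available, and in that setting a change to glucose-free medium can reveal the response. Our cultures already grow on galactose with dialyzed serum, so there is essentially no glucose to withdraw. An extra medium exchange would serve no purpose.

Treated and vehicle cultures will be stained with 5 µM MitoSOX for 30 minutes in the same galactose base medium, washed, and read promptly. We will report the median fluorescence of live single cells, using a compatible viability dye. Cells grown on galactose rely heavily on respiration and may die quickly once it is blocked, so the first run will include early time points.

Responses to these inhibitors vary between laboratories, and that run will also verify the shift in our hands. We will keep the shortest exposure that clearly separates treated cells from vehicle and accept subsequent runs that reproduce this separation.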